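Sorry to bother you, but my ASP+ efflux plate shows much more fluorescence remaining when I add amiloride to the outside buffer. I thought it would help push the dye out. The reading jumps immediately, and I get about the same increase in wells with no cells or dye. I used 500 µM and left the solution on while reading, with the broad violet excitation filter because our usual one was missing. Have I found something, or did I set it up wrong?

You're almost certainly seeing amiloride's own fluorescence, since the jump appears without cells or dye. It absorbs near 360 nm, and a broad violet filter can excite it strongly at 500 µM.

Borrow a filter or use a monochromator, exciting at about 475 nm and reading at about 605 nm. Check that amiloride alone now reads like buffer. Otherwise, stop each time point with three quick ice-cold washes and read in amiloride-free buffer, with matching dye-free wells as blanks.

Subtracting your amiloride blanks will give a rough idea of this plate, but repeat it before concluding anything. Amiloride also inhibits organic cation transporters, so it could really slow efflux. Try 10, 100 and 500 µM, with excess unlabelled MPP+ as a comparison for exchange.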